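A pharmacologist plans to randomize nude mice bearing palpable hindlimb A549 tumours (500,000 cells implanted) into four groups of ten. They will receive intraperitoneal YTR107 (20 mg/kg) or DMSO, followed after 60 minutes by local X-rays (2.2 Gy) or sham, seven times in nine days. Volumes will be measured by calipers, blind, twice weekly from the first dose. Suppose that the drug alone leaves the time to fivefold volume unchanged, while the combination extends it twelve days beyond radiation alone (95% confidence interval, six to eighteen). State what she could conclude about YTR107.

Growth delay assays assume comparable, measurable tumours at the start, and palpable ones can vary in size. Here, though, randomization spreads that variation across groups, and time to fivefold volume scales each tumour to its own baseline. A chance imbalance would have to be substantial to produce twelve days, and she can check for one in the first caliper readings. The confidence interval already reflects the scatter from small, imprecisely measured tumours.

The assay also assumes that the host responds reasonably normally to radiation. Nude mice lack mature T cells but don't have the DNA repair defect of SCID mice, so these local fractions are suitable. DMSO can scavenge radicals, but the radiation control receives it too, so it shouldn't create the difference.

She could conclude that YTR107 enhances the response of A549 xenografts to fractionated radiation, adding about twelve days of growth delay, plausibly six to eighteen. Because the drug alone has no detectable effect, this supports radiosensitization in vivo at this dose and schedule. Establishing the molecular mechanism, improved cure rates or sparing of normal tissue would take separate experiments.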